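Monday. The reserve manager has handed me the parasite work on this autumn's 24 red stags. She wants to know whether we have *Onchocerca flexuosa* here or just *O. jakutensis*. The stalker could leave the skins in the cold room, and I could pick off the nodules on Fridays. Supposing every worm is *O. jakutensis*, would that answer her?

It wouldn't. *O. jakutensis* nodules peel off with a red deer's skin, but *O. flexuosa* nodules stay behind, mostly in the fascia along the back. By Friday the surface I need most would have left the building. I'm relying on something observed rather than counted side by side, but I can't call a species missing without looking where it sits. I'll ring the stalker today and attend all 24 skinnings, searching each inner hide plus the fascia from shoulder blades to sacrum and over the thighs, then identifying worms from both.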